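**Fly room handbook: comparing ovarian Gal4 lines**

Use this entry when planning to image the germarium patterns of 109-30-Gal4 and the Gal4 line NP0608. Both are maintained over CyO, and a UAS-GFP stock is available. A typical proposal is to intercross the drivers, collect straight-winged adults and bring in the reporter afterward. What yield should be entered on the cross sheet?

1. **Enter about zero.** The usual third requires the two chromosomes to be viable together. Although its name doesn't say so, 109-30-Gal4 sits in *sickie*, and it fails to complement the lethal allele sick^NP0608. The published description is brief, so occasional survivors are possible.

2. **Cross each driver separately to UAS-GFP.** Comparing patterns doesn't require both insertions in one animal.

3. **For any other pairing, look up the host gene first.** The partner chromosome may affect it. Splinkerette PCR can locate an unmapped insertion.

4. **Try that pairing on a small scale.** The result above doesn't settle how other lines behave. Score enough adults, n, that (2/3)^n is small, since this is the chance of missing a fully viable straight-winged class.

5. **Inspect the straight-winged flies.** They can be plentiful yet sterile or abnormal.

6. **Let the count set the scale.** Use normal yields if about a third have straight wings. Use the observed fraction if they are clearly scarcer but healthy. If they are absent, change the design before starting more vials.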